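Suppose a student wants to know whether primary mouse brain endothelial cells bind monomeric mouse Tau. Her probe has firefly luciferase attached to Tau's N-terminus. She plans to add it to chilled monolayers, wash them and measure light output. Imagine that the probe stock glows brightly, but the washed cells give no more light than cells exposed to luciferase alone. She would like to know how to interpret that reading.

A hasty report would say that these cells lack Tau binding sites, when the reading shows only that this probe wasn't detectably retained above background.

1. Why might the probe and Tau itself give different answers?

A bulky tag can disrupt binding. With monomeric human Tau on SH-SY5Y neuroblastoma cells, APEX2 at the N-terminus can abolish binding, even though that end is far in sequence from the heparin-binding repeats. With APEX2 at the C-terminus, binding is efficient and depends on dose. The explanation is unknown. Luciferase, mouse Tau and endothelial cells might behave differently, so she should treat the same failure as a possibility to check. A bright stock shows that the enzyme works, but it says nothing about whether the attached Tau can bind.

2. What experiment would make the reading interpretable?

She should make a C-terminal luciferase fusion, which is the better starting design for Tau. Separate monolayers should receive that fusion, the original probe, untagged mouse Tau or free luciferase, all at about 200 nM, with another left untreated. After 30 minutes at 4 °C, she should wash them cold and lyse them. She should then blot the lysates beside the inputs, using antibodies that detect mouse Tau and luciferase. Untagged Tau is the essential comparison, because it shows what the cells bind when no enzyme is attached.

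3. What should she decide from the blot?

If untagged Tau binds, the cells have binding sites, whatever the luminometer says. Any fusion that binds similarly and above free luciferase is fit to use, including the N-terminal one. A fusion that binds much less needs an integrity check, followed by a moved or smaller tag and another test. If no form of Tau binds, she should try the assay on cells known to bind Tau. She should report no detectable binding to her endothelial cells only if untagged Tau fails on them while that positive control succeeds.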